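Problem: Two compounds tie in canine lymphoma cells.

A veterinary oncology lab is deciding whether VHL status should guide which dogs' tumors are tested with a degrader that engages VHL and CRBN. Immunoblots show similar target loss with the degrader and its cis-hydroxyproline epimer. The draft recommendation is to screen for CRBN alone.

That recommendation could overlook a ligase the drug depends on. An epimer that builds up more inside cells can achieve a tie using CRBN alone.

Knock out VHL in the canine line and compare the original degrader's potency and speed against matched wild-type cells. Conclude that VHL adds nothing detectable only if neither changes. Next, divide each compound's live-cell CRBN engagement IC50 by its lysate value. If lysate values agree, a lower quotient for the epimer suggests extra exposure. The effect is thinly documented, so verify it in dog cells.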